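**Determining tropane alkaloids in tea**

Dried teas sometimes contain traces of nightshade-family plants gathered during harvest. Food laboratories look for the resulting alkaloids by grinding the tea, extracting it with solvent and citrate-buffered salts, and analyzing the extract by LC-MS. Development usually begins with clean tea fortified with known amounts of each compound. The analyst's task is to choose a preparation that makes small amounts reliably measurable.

The central decision is whether to add water. Although hydration is standard for pesticides in dry foods, it markedly lowers the response of tropane alkaloids spiked into tea. Acid-base chemistry offers the likely explanation. The buffer holds the pH near 5 to 5.5, at least two units below the pKa values of scopolamine and atropine, leaving fewer than one molecule in a hundred neutral. The ions favor the aqueous layer, whereas only the organic layer is collected. Water may also draw out substances that suppress ionization.

The analyst should therefore begin with 2.5 g of dry powder, labeled standards and 20 mL of pure acetonitrile. One minute of vortexing and 30 minutes of shaking precede the addition of about 1.6 g of buffered salts, followed by centrifugation, cleanup and concentration.

Because the supporting evidence is narrow, each laboratory should test both preparations at the same acetonitrile volume and accept hydration only when uncorrected peak areas warrant it. Naturally contaminated material also needs checking against acidified aqueous methanol. Water remains an option in alkaline partitioning and in single-phase extractions.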